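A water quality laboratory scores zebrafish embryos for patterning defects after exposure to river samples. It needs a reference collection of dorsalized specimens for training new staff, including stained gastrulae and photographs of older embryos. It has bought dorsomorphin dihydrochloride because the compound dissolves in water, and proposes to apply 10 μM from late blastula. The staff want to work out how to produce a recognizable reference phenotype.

Most people would drop whole eggs into the drug solution, as they do with river samples. To see why that can disappoint, work backwards from the score.

Dorsalization reflects reduced BMP signalling, which depends on the inhibitor reaching cells while their fates are being set. Write that exposure as C(cells) = f × C(bath), where f summarizes delivery during this period. Pipetting fixes only the bath concentration. A nearly normal embryo can therefore mean that f was small, and staff would learn from a misleading reference.

The chorion lies between bath and cells, and this salt at 10 μM reportedly works much less well when it is present. A lower f is the probable, untested explanation. Raising the bath concentration risks off-target defects, whereas removing the chorion eliminates the suspected obstacle. It follows that dechorionation should come before dosing.

1. Keep 10 mM stock in water at −80°C, and prepare dishes with a thin bed of 1% agarose in E3.
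2. Swirl three-hour embryos, including controls and spares, gently in 0.5 mg/mL pronase until chorions start collapsing.
3. Rinse in three changes of E3. Handle the embryos under liquid with a wide, fire-polished glass pipette.
4. At 4–4.3 hours, add about 30, with minimal medium, to 5 mL of E3 containing 5 μL of stock. Substitute water for controls.
5. Grow them at 28°C in the dark. Fix most at 85% epiboly in 4% paraformaldehyde overnight at 4°C, then wash and transfer them to methanol.
6. Confirm ventral extension of aldh1a2 and loss of the ventral cyp26a1 domain. Photograph the remaining embryos for elongation at early somites and tail defects at one day, expecting moderate changes.

This reasoning starts from one laboratory's unquantified report, so it says nothing about river contaminants or other inhibitors. To test it locally, divide one clutch four ways, with chorions on or off and drug or water, and compare the frequency and severity of dorsalization.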